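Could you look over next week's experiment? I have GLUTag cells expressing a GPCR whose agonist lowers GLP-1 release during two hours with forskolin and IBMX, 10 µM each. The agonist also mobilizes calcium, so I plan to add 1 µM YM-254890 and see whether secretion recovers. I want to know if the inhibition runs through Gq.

Change your stimulus to 300 nM phorbol 12-myristate 13-acetate (PMA). In GLUTag cells, YM-254890 itself suppresses forskolin/IBMX-evoked secretion, even at 100 nM, so release could stay low after you have successfully blocked the receptor's signal. PMA activates protein kinase C downstream of Gq, and its response is spared.

Run basal, PMA, and PMA-plus-agonist wells with and without YM, in receptor-expressing and control cells. Confirm that YM leaves the PMA response intact and that your agonist still inhibits it. Then calculate percent inhibition against each group's own PMA wells. Weaker inhibition under YM supports Gq involvement.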